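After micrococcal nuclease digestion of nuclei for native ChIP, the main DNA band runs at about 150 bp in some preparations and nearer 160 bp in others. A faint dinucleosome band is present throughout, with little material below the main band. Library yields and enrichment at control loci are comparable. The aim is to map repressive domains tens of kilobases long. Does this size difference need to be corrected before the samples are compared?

No, this difference does not need correcting for domains tens of kilobases long. Both sizes are ordinary mononucleosomes. The core protects about 147 bp, and a band near 160 bp simply retains a little more linker DNA, usually because digestion was slightly lighter. A faint dinucleosome band with little material below the main band suggests that none of the preparations is badly overdigested, and your comparable yields and control enrichment agree.

Go ahead and process all samples identically. With paired-end reads, use a fragment window that comfortably includes both peaks, such as 120 to 200 bp, and count each fragment once in bins of 5 to 10 kb. Avoid a tight selection around 147 bp, whether at the bench or computationally, because that would sample the preparations differently. Normalize to each preparation's own input where available, which helps account for differences in how readily compact chromatin was released.

The one thing worth checking is whether band size coincides with your experimental groups. If it does, compare the binned inputs to make sure that apparent domain changes are not already present there. Otherwise, the usual replicate correlations are enough.

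For future preparations, keep the number of nuclei, enzyme lot and digestion time constant, and process the groups side by side. There is no reason to redigest or remake these samples.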